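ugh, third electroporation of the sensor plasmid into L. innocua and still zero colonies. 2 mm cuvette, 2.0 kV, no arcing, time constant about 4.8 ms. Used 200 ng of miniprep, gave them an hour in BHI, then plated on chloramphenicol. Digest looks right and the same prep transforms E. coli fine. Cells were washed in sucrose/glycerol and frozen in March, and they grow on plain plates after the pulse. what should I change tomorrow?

Make fresh competent cells with a penicillin step. Your pulse and plasmid look fine, and the March cells can be alive but barely competent.

- Start a culture tonight, then dilute into BHI with 0.5 M sucrose. At OD600 0.2, add 10 µg/mL penicillin G for two hours to weaken the wall. Wash three times in ice-cold sucrose/glycerol and use immediately.
- Use 1 µg of desalted DNA per 50 µL of cells, since Listeria transforms poorly.
- Recover for two to three hours in BHI with 0.5 M sucrose, without shaking.
- Plate everything on 7.5 µg/mL chloramphenicol, as E. coli doses are too high, and allow three days.

Include a plasmid known to transform Listeria. If only that works, check your replicon. If neither does, add mild lysozyme treatment (10 µg/mL, 20 minutes, 37 °C).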